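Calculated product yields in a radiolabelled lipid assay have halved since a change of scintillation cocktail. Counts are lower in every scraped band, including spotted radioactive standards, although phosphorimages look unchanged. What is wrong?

Your counting efficiency has almost certainly dropped. The standards fell too and the phosphorimages are unchanged, so the assay itself is fine. There are three likely reasons, in this order:

- The new cocktail elutes lipid poorly from silica, leaving label on the powder at the bottom of the vial. Wet the scrapings with 0.5 to 1 ml methanol or 50% methanol, add 5 to 10 ml of a water-accepting cocktail, vortex and leave overnight.
- It tolerates your added water or solvent poorly. Look for cloudiness or two layers, and use more cocktail or an emulsifying formulation.
- The counting window or quench curve no longer fits. Widen the window and recalibrate in the new cocktail.

To distinguish these, count equal aliquots of labelled lipid in both cocktails, added directly or spotted and scraped as usual. If only the scraped sample is low in the new cocktail, suspect elution or phase separation. If the direct sample is also low, check the quench indicator and window. Should neither fix work, return to the old cocktail or quantify by phosphorimaging against a spotted dilution series.

You can probably rescue the affected runs by normalising to standards scraped and counted alongside them, provided the loss is similar across lipid classes. Keep the vials too, since shaking and recounting tomorrow may recover counts.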